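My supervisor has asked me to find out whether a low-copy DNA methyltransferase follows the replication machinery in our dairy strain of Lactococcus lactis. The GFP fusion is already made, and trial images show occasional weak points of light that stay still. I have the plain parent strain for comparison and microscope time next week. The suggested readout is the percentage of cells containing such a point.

I need another strain first: GFP without the methyltransferase, made from identical expression signals and similarly bright. Free fluorescent protein can appear fixed in nearly a third of cells even when the parent looks blank, so stillness proves little. That observation is not universal, and this strain will test it in Lactococcus.

I will claim replication-associated binding only if the fusion repeatedly outscores both GFP alone and non-replicating fusion cells. Replisome proteins with known copy numbers will calibrate my sensitivity. Without an excess, I will write "not detected at this limit."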